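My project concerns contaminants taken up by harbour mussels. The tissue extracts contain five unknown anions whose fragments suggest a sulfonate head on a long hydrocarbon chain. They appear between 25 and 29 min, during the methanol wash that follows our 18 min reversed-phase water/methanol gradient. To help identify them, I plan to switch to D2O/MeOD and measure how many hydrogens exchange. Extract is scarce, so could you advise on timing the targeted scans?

Start targeting all five at 16 min, before your gradient finishes, and continue past 29 min. Apply that range when pairing the runs as well. Surfactants of this shape that are retained into the isocratic wash may emerge as much as about 10 min earlier with D2O/MeOD, so narrow windows at today's times could waste your extract. Check 18–21 min first for compressed, sharper peaks, while allowing for some that never shift. Evidence is limited and does not cover tissue, so first compare a long-chain sulfonate standard in both eluents.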